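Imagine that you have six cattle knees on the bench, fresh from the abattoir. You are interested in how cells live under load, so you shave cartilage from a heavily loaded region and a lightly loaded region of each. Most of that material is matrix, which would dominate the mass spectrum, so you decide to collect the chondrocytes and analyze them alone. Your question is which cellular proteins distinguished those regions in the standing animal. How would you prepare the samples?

The decision that matters most comes before you add any enzyme. A living chondrocyte spends an overnight digest adapting to its new surroundings. Stress proteins and cholesterol synthesis enzymes go up, and FOXO proteins go down. You might suggest working faster and blocking translation, but the cell goes on signaling and destroying proteins, so you lose the short-lived ones. We do not need these cells alive, so we fix them while they are still in the tissue.

First, place about 1.5 g of fresh fragments in 0.1% paraformaldehyde for 2 hours at 4°C, and wash in PBS. Write that concentration down, because the familiar 4% may crosslink too heavily. At 0.1%, the cells still come out.

Second, digest at 37°C, using 0.1% pronase for an hour and then 0.1% type I collagenase overnight with agitation. Prepare both in high-glucose DMEM with 10% fetal bovine serum, 200 U/mL penicillin-streptomycin and 40 U/mL nystatin.

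Third, filter through a 100 µm strainer and spin at about 300 × g for 5 minutes. Wash well in PBS to remove serum and enzymes, snap-freeze, and store at −80°C.

Fourth, lyse in 5% SDS and 50 mM triethylammonium bicarbonate with protease inhibitors and nuclease. Reduce, alkylate, acidify, and digest on S-Trap columns with trypsin, 1:10 by weight, for 2 hours at 47°C. Data-independent LC-MS/MS can give you around 7,000 proteins.

How do you know it worked in cattle? Divide tissue from several animals, fixing half before digestion and half after. Run paired tests on log2 intensities, requiring a 1.5-fold change and a Benjamini-Hochberg adjusted P below 0.05. Fixing first should preserve BNIP3 and CDKN1C and leave far less HMOX1, NOS2 and MMP3. If it does not, suspect delay or poor penetration, and try smaller pieces. Remember that this estimates the native state. It has not been verified against an undigested proteome or compared directly with short, inhibitor-treated digests.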